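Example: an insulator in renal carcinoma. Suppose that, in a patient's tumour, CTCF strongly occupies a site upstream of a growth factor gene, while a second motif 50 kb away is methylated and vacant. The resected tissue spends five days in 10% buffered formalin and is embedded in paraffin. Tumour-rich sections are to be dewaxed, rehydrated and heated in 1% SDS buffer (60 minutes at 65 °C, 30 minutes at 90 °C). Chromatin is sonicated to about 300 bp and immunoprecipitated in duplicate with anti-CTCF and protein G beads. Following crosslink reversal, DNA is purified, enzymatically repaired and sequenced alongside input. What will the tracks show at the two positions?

Let's imagine we get the wrong map even though the duplicates agree and the input looks good. Input tells us that DNA survived, and duplicates share the same history, so neither shows whether CTCF stayed attached and recognizable.

Working backwards, we reach the heating. Could 90 °C release CTCF before we precipitate it? That would be a serious worry for cells fixed for ten minutes. After five days in formalin, however, we have a dense network of crosslinks, and partial reversal is what frees the chromatin and exposes epitopes. We will lose some CTCF, but erasing a strong site would require losing nearly all of it. We do need the usual SDS dilution before adding antibody.

Further back, could fixation and embedding have changed the map? They lower recovery unevenly, so weak sites may disappear. To reverse our comparison, though, they would have to remove a strong site or create enrichment at an empty one. Fixation immobilizes CTCF and leaves methylation in place, so there is little reason for the vacant motif to gain signal.

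We should see a clear peak over input upstream of the growth factor gene in both duplicates, probably weaker than in fresh tissue, and background at the methylated motif. With 300 bp fragments, positions 50 kb apart are easily resolved.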